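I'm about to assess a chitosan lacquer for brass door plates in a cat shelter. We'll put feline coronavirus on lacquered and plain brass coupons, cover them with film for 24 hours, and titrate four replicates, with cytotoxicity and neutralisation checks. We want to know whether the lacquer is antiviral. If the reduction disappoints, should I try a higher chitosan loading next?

First ask what your comparison surface does unaided. When a control produces the very effect under test, it uses up the measurable range, and a weaker treatment can even appear harmful. This happens in infected mice when a drug's solvent suppresses bacteria and inflammation, leaving the drug little to improve.

Brass is a copper alloy, so I'd suspect it strongly. Your lacquer could work well and still lose to the metal it covers, sending you into needless reformulation. Neither of your checks would reveal that.

Even stainless-steel filter can strip about 4.5 log more coronavirus OC43 than plastic does in a day of wet contact. Failing to beat metal therefore doesn't establish inactivity. Measure your own combination by adding at least three empty plastic dishes with the same inoculum, film, duration and recovery. Compare both kinds of coupon with those, remembering that exposed brass may contribute on lacquered ones.

If brass proves active, seek an exposure where it isn't. Drying 75 µL for about three hours in a cabinet can achieve that with steel, but brass may keep working. If it stays well below plastic, apply the lacquer to plastic and test it there.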